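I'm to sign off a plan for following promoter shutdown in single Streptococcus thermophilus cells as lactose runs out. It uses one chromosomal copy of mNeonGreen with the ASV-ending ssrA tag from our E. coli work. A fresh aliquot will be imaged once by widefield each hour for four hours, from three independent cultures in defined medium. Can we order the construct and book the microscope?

Photobleaching is the obvious objection to any fading experiment, but each aliquot is imaged only once, so exposure can't accumulate across the series.

What holds me up is that we are reusing a trade-off without retesting it. Accelerating the loss of a signal lowers its level even while the source is fully on. The acceptable amount of acceleration depends on the host and the detector, and we have changed the host.

If the tag costs too much here, our lactose-fed cells will already be near background, and we'll either miss the shutdown or date it too early. I can't say that this will happen in S. thermophilus. I do know that in S. pyogenes ASV renders single-copy mNeonGreen almost invisible by widefield. The reason is unknown, and a calculation from growth and decay rates gives no warning of it, so arithmetic won't clear our plan.

In that species the useful ending is LDD, which I had thought of as non-degradable. It keeps cells visible and loses about half its signal over three hours without translation. I'll therefore order LDD as well as ASV, each on the full S. thermophilus tag, plus untagged and promoterless controls for the same site. The first booking will test whether growing cells stand clearly above the promoterless strain. Those that do will get a translation block and hourly readings, and I'll approve the mildest tag that fades enough in four hours.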